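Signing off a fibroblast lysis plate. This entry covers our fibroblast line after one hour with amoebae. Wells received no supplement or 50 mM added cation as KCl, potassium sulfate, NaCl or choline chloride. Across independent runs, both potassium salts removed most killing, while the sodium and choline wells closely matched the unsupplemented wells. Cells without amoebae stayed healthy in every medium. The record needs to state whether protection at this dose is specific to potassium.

1. Look at sodium and choline first. When they protect too, a high dose can mask potassium's advantage and full curves are needed. Here neither reduced killing, so the single-dose comparison stands.
2. Subtract each medium's parasite-free release and scale to unsupplemented killing, so that backgrounds do not distort the comparison.
3. Report potassium-selective protection at 50 mM, with confidence intervals across runs to show its precision.
4. Reserve any claim about host channels until they have been tested directly, because the amoebae were also exposed to the salts.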